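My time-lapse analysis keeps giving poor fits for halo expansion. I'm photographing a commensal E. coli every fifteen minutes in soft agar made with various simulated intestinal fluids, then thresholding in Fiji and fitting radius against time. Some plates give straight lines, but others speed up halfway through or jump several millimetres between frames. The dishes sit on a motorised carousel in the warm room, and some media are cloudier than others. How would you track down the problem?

I'd suspect thresholding first, especially in the cloudy media. Overlay the detected outlines on the raw images and step through a bad plate.

- If only the outline jumps, subtract the first frame and locate the edge from a radial intensity profile. Lock the exposure and light obliquely against black.
- If the dish shifts, register the stack on its rim. If the halo smears, the carousel may be disturbing the agar, so slow its acceleration and compare with a stationary plate. Bile salts in your fluids may soften the gel, making it easier to disturb and swim through. Compare how far identical beads sink, and add agar to match firmness.
- If the front really accelerates smoothly, cells may be adapting or the plates still warming. Prewarm them, and report lag and steady speed separately.

Hand measurements on every fourth frame will check the fix, and can rescue existing runs if automation fails.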